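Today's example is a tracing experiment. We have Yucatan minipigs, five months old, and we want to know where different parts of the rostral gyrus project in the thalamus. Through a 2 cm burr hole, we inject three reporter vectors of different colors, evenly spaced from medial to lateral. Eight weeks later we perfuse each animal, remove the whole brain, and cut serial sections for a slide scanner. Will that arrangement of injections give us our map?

It will, and I want you to see why. With a young pig and a wait of two months, you should think about skull growth. The bone thickens and remodels while the brain changes little in size, so cortex that was just inside the lateral edge of the hole can end up beneath it. If we meant to return and look through that same hole, we would group our injections toward the midline, and we would search under the lateral rim for any that seemed lost.

But how are we collecting these images? We take the brain out. The labeled neurons remain in the tissue we injected, and once the skull is gone, it cannot hide any of them. Crowding the injections medially would only cost us the lateral part of our map and make the colors more likely to overlap.

So keep the even spacing, stay away from the sagittal sinus and its veins, and record which color went where. Then locate each injection core in the sections and follow its axons to the thalamus.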